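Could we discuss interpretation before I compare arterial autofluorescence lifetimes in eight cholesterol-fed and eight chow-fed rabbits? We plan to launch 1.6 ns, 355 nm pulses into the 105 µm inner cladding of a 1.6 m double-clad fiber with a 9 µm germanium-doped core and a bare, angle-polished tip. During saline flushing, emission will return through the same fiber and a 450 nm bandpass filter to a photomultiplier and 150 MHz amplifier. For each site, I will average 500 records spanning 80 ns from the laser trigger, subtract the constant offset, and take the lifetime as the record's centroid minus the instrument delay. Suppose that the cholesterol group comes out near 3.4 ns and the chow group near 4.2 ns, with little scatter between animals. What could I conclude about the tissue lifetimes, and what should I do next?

The tempting reading is that cholesterol feeding shortens the lifetime by 4.2 − 3.4 = 0.8 ns, which is plausible if lipid-rich lesions mask collagen and elastin. However, a centroid gives the tissue's mean lifetime only if the light in the record comes from tissue.

Pulse width and amplifier bandwidth are not serious objections, because centroids add under linear convolution and the delay correction removes their contribution. The 80 ns window accommodates these decays, saline displaces blood, and averaging reduces random noise.

Light generated in the fiber is harder to dismiss. Ultraviolet light launched into the inner cladding also crosses the germanium-doped core, whose defects can emit blue light within the filter's passband. Offset subtraction removes very slow luminescence only insofar as it is flat, and leaves any prompt component.

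That component would arrive early. With a group index near 1.5, the round trip takes 2 × 1.6 m × 1.5 ÷ 0.30 m/ns = 16 ns, so fiber emission could precede tissue emission by up to that much. The centroid would shift according to the background's share of the total light, which depends on tissue brightness.

For illustration, background centered 10 ns before the tissue centroid and contributing 4% of the light in controls but 12% in dimmer lesions would produce (0.12 − 0.04) × 10 = 0.8 ns of apparent shortening with identical lifetimes. A bright calibration standard could still read correctly. Little scatter between animals offers no protection either, because diet could change brightness consistently.

The result would therefore establish a difference in record centroids, but neither the absolute tissue lifetimes nor a difference between them. Some fiber background is likely, although whether it explains little or all of the gap is unknown.

The next step is to record a blank with the tip in saline, away from tissue, at the same pulse energy, coupling and gain. Subtract that whole waveform from each site's record, scaled to the portion before tissue light can arrive, and recompute the centroids. Attribute the gap to tissue lifetime only if it survives this correction.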